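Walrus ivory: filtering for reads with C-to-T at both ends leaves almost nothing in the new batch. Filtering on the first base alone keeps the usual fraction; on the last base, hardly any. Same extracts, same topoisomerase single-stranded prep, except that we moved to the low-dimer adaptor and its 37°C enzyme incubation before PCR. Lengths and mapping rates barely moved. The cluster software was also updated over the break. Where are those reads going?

They are probably lost before PCR. Check whether the 37°C step uses uracil-DNA glycosylase (UDG) and APE 1 to destroy uracil-containing dimers. UDG also attacks ancient uracils, and in this prep it can erase 3′ C-to-T even after the strand has been copied, while lengths and mapping rates look normal. Why 5′ damage survives is unclear.

Prepare one extract with and without the enzymes. If damage returns, omit them and order an HPLC-purified, 5′-phosphorylated adaptor with a dSpacer replacing the uracil. This preserves both ends but suppresses dimers less well at very low input, so run a blank and a dilution series. The fallback is the old adaptor with gel purification. Reprocessing cannot recover the loss.

Before remaking the batch, run an old batch's raw FASTQs through today's pipeline and plot the new batch's last ten bases to exclude two less likely causes:

1. The new adaptor may leave extra bases after trimming. Look for a dominant terminal nucleotide and a C-to-T peak shifted inwards. Check its design, including any tailing, then retrim and remap.
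2. If the old batch's 3′ damage disappears, the update may have changed trimming, merging or soft clipping. Losing one base removes much of the signal while barely affecting length. Restore the old versions and filter merged reads only.

Meanwhile, filter on the first base alone. That is usually enough for walrus, since requiring damage at both ends discards most authentic reads even in good libraries.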